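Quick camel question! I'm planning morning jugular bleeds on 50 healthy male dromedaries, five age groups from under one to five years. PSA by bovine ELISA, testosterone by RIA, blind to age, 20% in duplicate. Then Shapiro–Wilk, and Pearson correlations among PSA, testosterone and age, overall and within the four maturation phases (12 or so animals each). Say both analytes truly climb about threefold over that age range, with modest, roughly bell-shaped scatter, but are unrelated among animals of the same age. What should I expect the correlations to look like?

Two quantities that both rise with age will correlate in a mixed-age sample, even when they are unrelated at any given age. As a rough illustration, let each analyte's five group means run evenly from 1 to 3 units. The variance due to age is then 0.5. Independent scatter with a standard deviation of 0.4 adds 0.16, so each analyte correlates with age at about 0.87, and the two correlate with each other at 0.5/0.66, or about 0.76.

Within a maturation phase, most of that age spread disappears while the scatter remains. A phase spanning one year would retain a PSA–testosterone correlation of only about 0.1, and one spanning two years perhaps 0.25 to 0.35. With 12 animals, sampling error is roughly ±0.3, and significance requires a coefficient beyond about ±0.58. Apparent differences between phases could therefore easily be noise.

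The bovine ELISA needs evidence of validity in camels before its readings are called true PSA concentrations. For these correlations, however, a constant proportional under-reading would change nothing. The assay would have to lose the stipulated rise in background or noise to erase the pattern, which can be checked by confirming that camel samples lie within range and dilute in parallel with the standards.

Expect strong positive overall correlations, roughly 0.8 to 0.9 for each analyte against age and 0.6 to 0.8 between PSA and testosterone, all comfortably significant with 50 animals. Within phases, expect weaker positive correlations with age and small, erratic, mostly nonsignificant PSA–testosterone correlations, some possibly negative. Shapiro–Wilk may flag pooled age or analyte values because of the grouped design, without undermining this pattern. A partial correlation controlling for age should bring the PSA–testosterone association close to zero, correctly showing that shared age dependence explains it.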